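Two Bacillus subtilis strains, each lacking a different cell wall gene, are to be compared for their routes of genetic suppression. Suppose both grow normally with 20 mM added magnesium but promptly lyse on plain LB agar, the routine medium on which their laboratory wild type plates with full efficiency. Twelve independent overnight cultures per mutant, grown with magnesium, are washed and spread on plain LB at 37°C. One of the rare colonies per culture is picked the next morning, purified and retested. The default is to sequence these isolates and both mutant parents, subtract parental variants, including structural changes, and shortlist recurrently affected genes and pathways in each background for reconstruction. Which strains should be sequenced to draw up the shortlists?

If the two mutants escape lysis by different routes, I should see different genes or pathways hit repeatedly in the two sets of twelve. What else could give me that pattern?

The parents might differ at unrelated sites, which would appear in every descendant and look specific to one background. Sequencing both parents and subtracting their variants, including structural changes, removes that. A wild-type genome would tell me where those variants came from, but not which changes are new in the suppressors.

Could recurrent mutations just be adaptation to LB? That would argue for sequencing wild-type colonies taken through the same procedure. But the wild type already plates with full efficiency, so its colonies would be essentially unselected. The mutants lyse promptly, and a rare colony that appears by morning and passes retesting has overcome that defect. An overnight culture and purification also leave little time for general adaptation to sweep repeatedly.

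Passengers are another possibility. At roughly 0.001 mutations per genome per generation over several dozen generations, I expect well under one per isolate, scattered across some 4,000 genes. Chance recurrence should be rare, so sequencing each magnesium culture would add little.

Siblings from one early mutation could mimic recurrence, but I am taking only one colony from each independent culture. Even a rare suppressor inherited from the stock would show up as an identical allele, distinguishable from different hits in the same gene. Survival on carried-over magnesium is dealt with by washing, purification and retesting.

Twelve isolates may miss uncommon routes, so absence from one list won't prove that a route fails in that background. That is a question for reconstruction, which is already planned.

I would keep the default and sequence the 24 retested isolates and the two mutant parents, 26 genomes in all.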